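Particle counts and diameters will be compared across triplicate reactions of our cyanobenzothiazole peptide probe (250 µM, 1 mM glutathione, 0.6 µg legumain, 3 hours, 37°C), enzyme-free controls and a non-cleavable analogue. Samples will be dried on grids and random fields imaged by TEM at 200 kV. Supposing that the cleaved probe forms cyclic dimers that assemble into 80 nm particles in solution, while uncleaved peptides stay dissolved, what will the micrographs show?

The first question is whether enough product forms. Assuming a 100 µL reaction, there are 25 nmol of probe and roughly 15 pmol of legumain, so complete cleavage needs about 0.15 turnovers per second over three hours. That is plausible, and partial conversion would suffice. For a peptide of roughly 1 kDa, 250 µM is 0.25 mg/mL, and an 80 nm particle weighs roughly 0.3 fg. Even 10% conversion gives nearly 100 million particles per microlitre, ample for imaging.

Drying could also turn dissolved material into apparent particles. An entire 5 µL drop would leave about a microgram of peptide, plus glutathione and buffer, enough to obscure the grid. Ordinary wicking removes roughly 99% of that, however, and a brief water rinse removes most of the remainder while adsorbed particles stay. Residue tends to form films, crystals or irregular patches. To mimic the result, it would have to form abundant, similarly sized particles only in the cleaved sample. That is unlikely, because both controls carry essentially the same solute load through the same drying.

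The micrographs should therefore show numerous roughly rounded particles in all three complete reactions, with few comparable objects in the enzyme-free and non-cleavable controls. Diameters should be near 80 nm, allowing for some shrinkage, flattening and clustering. With grids wicked and rinsed alike, the counts will support cleavage-dependent assembly, although they will measure relative abundance and not the concentration in solution.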